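Fly larvae crawling towards a dilute pheromone can show weakened attraction even when their neurons carry only the disabled version of a silencing protein, possibly through indirect toxicity. Treating them as normal understates the deficit in fully silenced larvae. A baseline displaced towards the expected result shrinks whatever is measured from it.

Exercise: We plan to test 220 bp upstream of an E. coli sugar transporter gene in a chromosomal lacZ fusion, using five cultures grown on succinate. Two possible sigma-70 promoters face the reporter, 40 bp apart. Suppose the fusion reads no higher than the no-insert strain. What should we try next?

Solution: Question the reference before discarding the fragment. The no-insert strain corresponds to the control larvae, since it is presumed neutral but may already be displaced towards a positive result. An insert can bring background down by a few Miller units, through an unknown mechanism. If this one does, working promoters could be dismissed because they only restore the total.

The result would thus be unresolved, and repeating it would not help. Make three derivatives with unchanged length and junctions: one with each −10 element disabled by a thymine-to-adenine change at −7, and one with both changes. Only the double mutant is the baseline, because silencing one promoter may relieve interference with its neighbour. Assay all five strains in the same host and medium. If the intact fragment reliably exceeds the double mutant, score it as active, wherever the no-insert strain falls.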